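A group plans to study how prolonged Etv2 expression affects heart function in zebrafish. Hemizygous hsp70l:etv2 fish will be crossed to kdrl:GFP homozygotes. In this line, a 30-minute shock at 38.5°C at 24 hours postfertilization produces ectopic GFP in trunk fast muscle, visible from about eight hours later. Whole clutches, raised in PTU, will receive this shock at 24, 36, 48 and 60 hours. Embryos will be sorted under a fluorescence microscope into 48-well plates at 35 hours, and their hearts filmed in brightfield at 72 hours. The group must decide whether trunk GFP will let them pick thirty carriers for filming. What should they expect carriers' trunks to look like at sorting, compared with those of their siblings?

A hemizygous hsp70l:etv2 parent crossed to a kdrl:GFP homozygote should give about half carriers, and every embryo will inherit one reporter copy. All of them should therefore have green vessels, and sorting depends on seeing additional GFP in muscle.

The known response comes from a single shock at 24 hours, whereas this experiment uses four, so I wonder whether that description transfers. Prolonged Etv2 could change the fibres or damage the trunk, and older muscle may respond less readily. But sorting happens at 35 hours, and the second shock isn't until 36. At that point the embryos will have had exactly the treatment already known to work in this line. The later shocks cannot affect what they see.

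Eleven hours will have passed, about three more than the signal needs to appear. It may still be brightening, but GFP is stable enough that it should not have vanished as the Etv2 pulse subsided. PTU keeps pigment out of the way, and I see no good reason for it to block induction. Heat alone should not switch on kdrl in the siblings' muscle, since they lack the inducible gene.

Could normal vessels be mistaken for the ectopic signal? Intersegmental vessels form thin lines running dorsally between somites, above the axial vessels. Fast fibres lie within the muscle blocks and run lengthwise or obliquely, so even patchy expression should be distinguishable. Missing a few dim carriers would mainly reduce the yield, without putting siblings in the carrier wells.

I expect carriers at 35 hours to show elongated green fibres in the trunk muscle on top of the vascular pattern, while siblings show vascular GFP alone. They should sort on trunk GFP as planned, starting with about a hundred embryos so that thirty clear carriers are comfortably available. I am confident in this, because everything that matters up to sorting matches the line's known behaviour.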